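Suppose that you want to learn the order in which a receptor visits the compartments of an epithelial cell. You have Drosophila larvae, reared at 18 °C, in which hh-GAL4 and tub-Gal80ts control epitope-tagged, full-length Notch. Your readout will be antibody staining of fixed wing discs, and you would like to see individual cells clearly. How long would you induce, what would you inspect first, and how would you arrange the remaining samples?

**Question 1. Most people would induce overnight to be sure of a signal, and perhaps make clones to isolate cells. What works better here?**

Shift the larvae to 29 °C for just two hours. This does not leave the disc blank. It gives detectable Notch in single, well-separated posterior cells without any clones, and the protein is still in the endoplasmic reticulum (ER). Overnight induction passes this window and leaves protein of many ages in several compartments, so the order of the visits is lost.

**Question 2. What must you see before you start timing?**

Stain unshifted, two-hour and overnight siblings for the tag and Calnexin. For an HA tag, use rat anti-HA 3F10 at 1:500 with anti-Calnexin99 at 1:100. Image the full height of the cells, because the early signal lies in puncta around the nucleus. These are ER, and should not be scored as endosomes.

If the unshifted discs stain, fix the leak before anything else. If no group stains, check the genotype and antibody. Try a longer pulse if only the overnight discs stain, or a shorter one if labelled cells run together. Go on when unshifted discs are blank and pulsed discs contain scattered cells with ER puncta. If you cannot run all three groups, begin with two hours and time the chase only if the unchased signal is in the ER.

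**Question 3. How do you run and read the series?**

Return the pulsed larvae to 18 °C and fix after 0, 1, 2 and 4 hours. Mark the Golgi with anti-Golgin84 at 1:100, and endosomes with Rab5-CFP and Rab7-YFP. Expect some Notch in the Golgi at one hour, coverage of the whole apical membrane at two, and endosomal signal as well by four. The visible cells may not be typical of their neighbours, so score each against the markers and report the sequence as that of the labelled cells.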